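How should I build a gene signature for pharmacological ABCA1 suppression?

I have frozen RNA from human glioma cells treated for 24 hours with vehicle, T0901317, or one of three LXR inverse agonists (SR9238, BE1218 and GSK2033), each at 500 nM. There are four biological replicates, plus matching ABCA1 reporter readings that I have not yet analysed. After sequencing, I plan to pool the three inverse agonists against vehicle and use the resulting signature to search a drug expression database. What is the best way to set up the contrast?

Settle which compounds belong in the pool first, because that matters more than the statistical model. These three share a label and a scaffold, but BE1218 can partially induce an ABCA1 reporter in astrocytoma cells, where GSK2033 and SR9238 lower it. If your cells behave that way, pooling will dilute or cancel real changes, and your database search will use a mixture of activation and suppression. The BE1218 evidence is limited and disagrees with earlier reports, so check it directly.

1. Look at your reporter readings one compound at a time. Add concentration-response curves in the same cells and medium, with vehicle and T0901317. Include 500 nM and stay at or below 1 µM initially, since SR9238 can spuriously activate nanoluciferase above that.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Plateaus near 100 indicate full agonists, lower positive plateaus indicate partial agonists, and negative values indicate suppressors.
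3. Assign groups from the signed response at 500 nM. Leave differences within replicate error unranked.
4. Confirm the directions by ABCA1 qPCR on your frozen RNA, and check viability in matching cultures.
5. For corroboration, measure SRC1 coactivator recruitment to both isoforms by TR-FRET. LXRβ potency is the better guide to cellular ABCA1 potency, but take efficacy from the cells. Retest non-recruiters against 3 µM 24-hydroxycholesterol to detect antagonism. Corepressor assays alone will not settle direction, since SR9238 displaces corepressors as agonists do.
6. Fit each compound separately against vehicle, then average the contrasts of the confirmed suppressors. Keep any partial inducer as its own condition.

Call the result a signature of ABCA1-suppressing ligands. A fall below vehicle does not prove inverse agonism, because the compounds may be blocking endogenous sterols. Also be careful about attributing every gene to LXR, as T0901317 activates PXR and GSK2033 reportedly activates PXR, FXR and RXR.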